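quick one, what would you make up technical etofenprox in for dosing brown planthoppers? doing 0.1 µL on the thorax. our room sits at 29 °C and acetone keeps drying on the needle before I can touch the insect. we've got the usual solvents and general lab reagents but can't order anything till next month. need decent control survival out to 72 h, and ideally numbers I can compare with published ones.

I'd try butanone (methyl ethyl ketone) if it's on your shelf. It's an established topical solvent and boils at 80 °C against acetone's 56 °C, so you get more time. First check that 0.1 µL alone leaves at least 90% of 30 hoppers alive on rice seedlings at 72 h.

Most published values use acetone, and solvent can shift the LD50, so run one acetone series alongside, in a cooler room if possible.

Without butanone, stay with acetone, keep it capped on ice and use 0.2 to 0.25 µL at the same dose per insect. Position the needle against the thorax before dispensing, which may solve the problem by itself. Hold treated insects at the published temperature too, since warmth can reduce etofenprox's toxicity.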